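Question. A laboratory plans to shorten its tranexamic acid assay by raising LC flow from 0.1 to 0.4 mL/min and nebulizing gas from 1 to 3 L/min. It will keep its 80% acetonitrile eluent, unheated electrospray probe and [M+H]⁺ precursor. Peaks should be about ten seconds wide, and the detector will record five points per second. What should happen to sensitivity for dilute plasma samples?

Model answer. Faster peaks raise fears of undersampling, but fifty points across each is ample. The more important change is to the conditions under which the measured species is made. If a process can yield several forms of one substance, altering it redistributes material among them, and any single form becomes a poor guide to the whole. Thus a membrane protein heated in harsh detergent can end up mostly in an aggregate band, leaving a weak monomer band although the protein is plentiful.

Here [M+H]⁺ is the counterpart of the monomer, and the heavier form is the acetonitrile adduct, 41 units above it. The direction has to be known from this compound's behaviour: both proposed changes favour the adduct, probably in part because desolvation is incomplete. Expect [M+H]⁺ to fall to around a hundredth of the adduct, or disappear, even though the extra gas raises total signal. Dilute samples would be missed.

Because other source designs may differ, the laboratory should record both ions through the column at each setting. Stronger drying helps, but is unlikely to restore [M+H]⁺ to first place. If it fails to, the adduct should become the precursor, using 199.3 → 95.1 rather than the less selective loss of solvent, with the quantification limit validated afresh. If [M+H]⁺ must be retained, both flows should stay low.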